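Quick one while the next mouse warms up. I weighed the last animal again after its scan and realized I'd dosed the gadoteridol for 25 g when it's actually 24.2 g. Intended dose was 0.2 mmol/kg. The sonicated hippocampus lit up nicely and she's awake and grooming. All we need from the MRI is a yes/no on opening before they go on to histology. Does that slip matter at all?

No, it doesn't matter. She received about 0.207 mmol/kg, roughly 3% over, which is harmless and won't change a yes/no call on opening or affect the histology. Note the actual weight and dose, count her as opened, and carry on with the next mouse.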